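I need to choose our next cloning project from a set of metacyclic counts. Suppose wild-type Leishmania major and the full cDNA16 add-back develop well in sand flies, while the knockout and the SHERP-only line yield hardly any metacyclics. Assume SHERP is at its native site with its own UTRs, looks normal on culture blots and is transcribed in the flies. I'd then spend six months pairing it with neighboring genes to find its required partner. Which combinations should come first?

Hold the cloning until you know whether the SHERP-only line contains SHERP protein in the fly. A partner search assumes that SHERP was present and could not do the job. This kind of add-back can satisfy both of your expression checks and still show no protein in gut parasites.

Make day 12 midgut smears of all four lines and stain them for SHERP in the same session. Score stage along with fluorescence, counting a cell as metacyclic if its body is under 14 μm and its flagellum is at least twice the body length. Wild-type and intact-locus metacyclics should stain, and the knockout should not. Otherwise, correct the assay.

Normal SHERP without rescue would justify looking for partners. Keep the intact locus as the positive control in that search, since piecing it together from separate constructs can fail to restore development.

No signal, with so few metacyclics, cannot distinguish a construct that fails in flies from parasites that halt before SHERP normally appears. If you see that, record sufficiency as unresolved and keep SHERP alone among your candidate explanations when allocating the six months.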